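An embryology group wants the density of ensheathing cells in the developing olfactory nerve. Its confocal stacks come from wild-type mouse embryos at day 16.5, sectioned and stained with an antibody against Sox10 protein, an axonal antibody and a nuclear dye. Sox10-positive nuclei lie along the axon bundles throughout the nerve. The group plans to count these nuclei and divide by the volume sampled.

A marker count equals the true cell number multiplied by the fraction labeled, plus any unrelated cells that stain. It is a good estimate when that fraction is near one and unrelated cells are rare.

This can fail in the larval Xenopus olfactory nerve, where a sox10-GFP transgene labels a few round, mostly superficial cells of unknown identity, and vimentin is needed to reveal the hundreds of wrapping cells. Results there are mixed across laboratories, so anyone using such a line should check it.

These stacks, however, show endogenous Sox10 in mouse embryos, where it is an established marker of developing ensheathing cells. The planned count is therefore appropriate.

Outline the nerve in the axon channel, leaving out neighboring glands. Count each Sox10-positive nucleus once, using a consistent rule for nuclei crossing the stack boundaries. Obtain the volume by summing the outlined areas and multiplying by the spacing between planes. Then density = nuclei ÷ volume. Check the usual control without primary antibody, and report one value per embryo.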